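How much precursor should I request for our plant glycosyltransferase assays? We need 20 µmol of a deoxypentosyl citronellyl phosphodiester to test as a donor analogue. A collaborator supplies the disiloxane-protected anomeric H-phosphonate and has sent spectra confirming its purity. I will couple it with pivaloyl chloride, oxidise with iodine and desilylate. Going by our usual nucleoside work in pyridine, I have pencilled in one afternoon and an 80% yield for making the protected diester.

First replace pyridine with 2,6-lutidine in both the coupling and the iodine solution. Unlike your nucleosides, this precursor has phosphorus at a reactive anomeric centre, where pyridine can displace it. A major share could become N-glycosyl pyridinium salt, whereas hindered lutidine attacks poorly.

Then lower your yield estimate. Even in lutidine, expect around 40% with simple alcohols and as little as a quarter with terpenols. Assuming 70% recovery from desilylation, you need 20 ÷ (0.25 × 0.70), or about 115 µmol. Request 200 µmol to cover a pilot, because these expectations come from just one sugar.

For each 100 µmol of dried salt, use 1 mL of dry lutidine, five equivalents of citronellol and 2.5 of pivaloyl chloride. Schedule a day at room temperature, with ³¹P NMR checks to catch completion. Follow with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water for one hour on ice, then quench with buffered thiosulfate.

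Keep any disiloxane-opened diester during purification, since desilylation converts it into the same assay substrate.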